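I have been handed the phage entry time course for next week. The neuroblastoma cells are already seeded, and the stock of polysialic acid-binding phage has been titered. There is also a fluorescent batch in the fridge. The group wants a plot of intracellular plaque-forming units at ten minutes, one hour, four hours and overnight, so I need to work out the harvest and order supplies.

My main problem is that a plaque won't tell me which side of the membrane it came from. Low pH could hurt my cells and still leave phage attached, and gentler acid is unlikely to remove more. Proteases would spare some of the particles too.

I'll order colominic acid sodium salt, which is soluble polysialic acid, to act as a decoy. At each harvest I'll do two medium washes, three five-minute soaks in fresh medium with 1 mg/mL decoy at 37 °C, and five PBS washes before collecting the cells.

That means doubling my wells, because every time point needs a partner treated the same way except for lysis. I'll plot lysed PFU minus unlysed PFU, and strip more thoroughly if the partner's count isn't low by comparison. The evidence behind this is narrow, so I'll use the fluorescent batch to see whether the cell outlines really go dark.

My ten-minute point needs a caveat, as stripping adds fifteen warm minutes. The overnight point will miss any phage the cells have already inactivated.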